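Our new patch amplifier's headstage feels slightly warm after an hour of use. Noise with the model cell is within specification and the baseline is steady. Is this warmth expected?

Yes, slight warmth is normal. The headstage electronics draw power continuously and shed heat through the case. Models with a cooled input stage also feel warm outside, because the cooler moves heat to the housing. With noise within specification and a steady baseline, there is nothing to fix.

Switch the amplifier on about 30 minutes before recording so that the temperature settles, since thermal expansion can move the pipette slightly. Leaving it on all day is fine, provided the headstage is uncovered and away from lamps or heaters. While it is new, note the model cell's RMS noise along with the gain and filter settings as a reference for later troubleshooting.

Contact the manufacturer only if it becomes uncomfortable to touch or develops persistent noise or drift with the model cell.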